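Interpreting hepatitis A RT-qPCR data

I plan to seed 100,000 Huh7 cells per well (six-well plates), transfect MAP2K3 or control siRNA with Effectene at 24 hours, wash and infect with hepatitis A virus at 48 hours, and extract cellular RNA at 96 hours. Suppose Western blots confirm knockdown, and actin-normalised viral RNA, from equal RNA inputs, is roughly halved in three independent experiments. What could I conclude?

Let's first ask whether sick or fewer cells could give us this result. We load equal RNA and normalise to actin, so a difference in cell number largely cancels. Toxicity would have to halve viral RNA relative to host RNA in the surviving cells. That would take a substantial disturbance, which is unlikely from three days of partial MAP2K3 depletion, particularly as MAP2K6 also activates p38. Both arms receive Effectene, so its toxicity is shared, and a parallel viability reading would document cell health.

Could the siRNA be acting through another transcript? Our blot confirms that we hit MAP2K3, but sequence-specific off-target effects can reach twofold. The intended target remains the likeliest explanation, and a second siRNA or a resistant rescue construct would secure the attribution.

We can conclude that MAP2K3 knockdown roughly halves cell-associated hepatitis A RNA at 48 hours after infection, supporting MAP2K3 as a host factor that favours infection in Huh7 cells. Because we silence before infecting, the affected step could be entry, translation or RNA replication. A replicon would separate entry from the later steps, and titration would tell us whether infectious yield also falls.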